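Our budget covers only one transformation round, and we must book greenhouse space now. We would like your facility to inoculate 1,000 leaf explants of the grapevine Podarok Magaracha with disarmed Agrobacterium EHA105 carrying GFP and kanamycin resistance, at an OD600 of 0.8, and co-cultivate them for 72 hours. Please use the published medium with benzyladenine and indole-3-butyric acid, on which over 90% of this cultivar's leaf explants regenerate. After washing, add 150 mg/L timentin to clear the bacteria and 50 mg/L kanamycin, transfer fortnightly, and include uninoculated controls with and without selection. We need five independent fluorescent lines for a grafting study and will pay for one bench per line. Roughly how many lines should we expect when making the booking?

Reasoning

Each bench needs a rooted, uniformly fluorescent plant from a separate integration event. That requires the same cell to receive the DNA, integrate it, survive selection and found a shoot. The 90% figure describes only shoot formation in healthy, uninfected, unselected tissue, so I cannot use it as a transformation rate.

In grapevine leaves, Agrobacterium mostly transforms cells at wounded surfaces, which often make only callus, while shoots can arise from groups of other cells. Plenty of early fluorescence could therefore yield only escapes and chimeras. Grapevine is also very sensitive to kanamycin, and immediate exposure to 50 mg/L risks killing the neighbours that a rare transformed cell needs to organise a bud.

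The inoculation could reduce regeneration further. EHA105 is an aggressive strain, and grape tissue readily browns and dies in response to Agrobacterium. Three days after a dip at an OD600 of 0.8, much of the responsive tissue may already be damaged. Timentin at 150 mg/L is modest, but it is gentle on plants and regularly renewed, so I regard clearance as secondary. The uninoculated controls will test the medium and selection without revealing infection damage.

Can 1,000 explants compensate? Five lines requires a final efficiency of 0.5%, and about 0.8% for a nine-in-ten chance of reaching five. Those rates sound modest, but have I any grounds for assigning one to this medium? Its hormone balance has been validated only on uninfected leaves, and multiplying guessed fractions would conceal the possibility that it produces no transgenic shoots at all.

That outcome does occur in grapevine, although it took an experiment to reveal it. Fluorescent callus can persist on indole-3-butyric acid without forming shoots, while switching to indole-3-acetic acid permits occasional ones. The mechanism is unknown and the supporting evidence slight, so I would compare the auxins directly.

I would expect no lines from the request as it stands, and would postpone booking until fluorescent shoots have rooted. Divide the inoculated explants among media containing 2.5 mg/L benzyladenine, giving the largest share 0.4 mg/L indole-3-acetic acid and smaller shares 0.3 and 0.5 mg/L, beside a small group on the published recipe. Carry each through shoot formation under kanamycin, watching for browning after infection. Even the best medium may give plants from only about 2% of explants, and it could give far fewer.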